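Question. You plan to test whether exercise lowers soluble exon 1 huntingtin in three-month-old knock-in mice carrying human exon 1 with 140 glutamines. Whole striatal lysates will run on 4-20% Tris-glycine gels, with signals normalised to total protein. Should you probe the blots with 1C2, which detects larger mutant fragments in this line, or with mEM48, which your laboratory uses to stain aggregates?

Model answer. Uneven loading is the obvious concern, but normalising to total protein covers it. The weaker point is that both antibodies are being judged by their performance on something other than the intended target. A probe can recognise one form of a molecule and miss another that contains the same binding site, especially when that form is scarce.

Here the larger fragments could make a 1C2 blot look successful while the smallest goes unseen in both groups, concealing any effect of exercise. At endogenous levels, 1C2 can miss this fragment despite its long glutamine tract. Folding may hide the epitope, but that is unproven.

Choose mEM48, which detects both the soluble fragment and aggregates, and titrate from 1:50. Transfer to nitrocellulose, since PVDF can lose the fragment, and include the stacking region so that a shift into aggregates isn't mistaken for clearance. Expect the band near 50 kDa on these gels, although it can run near 100 kDa on Tris-acetate. Results vary between laboratories, so first try both antibodies on spare knock-in lysate, beside wild type and a repeat-matched exon 1 transgenic control.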